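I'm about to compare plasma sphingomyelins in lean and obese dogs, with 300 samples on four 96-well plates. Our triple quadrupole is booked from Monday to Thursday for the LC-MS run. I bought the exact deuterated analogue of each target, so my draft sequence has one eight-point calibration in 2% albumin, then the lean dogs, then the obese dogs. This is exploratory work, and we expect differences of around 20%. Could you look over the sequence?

Put a full calibration series on every plate, and calculate each dog's result from the series injected nearest to it. An exact deuterated analogue does not ensure that Monday's area ratio will hold on Thursday, and sphingolipids are where this has most often been noticed. A 20% change in slope would shift late results by about 20%, enough to create or erase your expected difference.

1. Space the four series evenly and add a fifth at the end. Randomise lean and obese dogs across all plates and positions.
2. Make a plasma pool and spread about six quality control (QC) aliquots through each plate.
3. For each lipid, fit every series on its own as R = a + bC, with weights of 1/C. Here R is analyte area divided by internal standard area, and C is concentration. Accept a curve if r² exceeds 0.99 and at least six standards come within 25% of nominal. Passing tells you nothing about how long its slope will last.
4. Match each sample and QC to the closest accepted curve by injection time, then apply C = (R − a)/b. Averaging the curves would leave early and late samples out of line, so combine them only if slopes and QCs prove steady.
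5. Graph the slopes and QC concentrations against injection time. Work out the QC coefficient of variation (CV) using Monday's curve alone and again using the nearest curves. You want corrected QCs with no trend, no jumps where the curve changes, and a CV of 25% or less.
6. If a stretch fails, reinject it beside fresh calibrators with the groups interleaved. Then compare lean with obese dogs.

Neither the cause of this drift nor its usual direction is established. Your instrument may show very little, and the graphs in step 5 will tell you.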